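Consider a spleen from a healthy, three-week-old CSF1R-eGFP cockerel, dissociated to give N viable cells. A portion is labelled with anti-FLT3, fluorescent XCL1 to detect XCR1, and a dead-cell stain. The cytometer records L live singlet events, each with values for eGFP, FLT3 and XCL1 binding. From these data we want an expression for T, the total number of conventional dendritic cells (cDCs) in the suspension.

Most people would first select eGFP-positive events, reasoning that cDCs express CSF1R. To see what this estimates, follow how the events arise.

If the portion is representative, the expected number of cDC events is C = L × T/N.

Surface CSF1R comes from the native gene, whereas eGFP comes from a separate transgene. A cDC can have a normal amount of receptor with little or no fluorescence. If a fraction p of cDCs is green, the eGFP gate retains pC events, giving

(pC/L) × N = pT.

Since p is roughly 0.8, the answer is about a fifth too small, however many events are collected.

Dividing by 0.8 is unsafe, because that value rests on sparse evidence and may vary between birds. We therefore obtain C directly. Plot FLT3 against XCL1 binding for all L live singlets and count the distinct FLT3-high XCR1-positive cluster. Then

T = (C/L) × N.

The reporter no longer enters the total. To describe it, measure p within that cluster for each bird, setting the eGFP boundary with non-transgenic cells.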